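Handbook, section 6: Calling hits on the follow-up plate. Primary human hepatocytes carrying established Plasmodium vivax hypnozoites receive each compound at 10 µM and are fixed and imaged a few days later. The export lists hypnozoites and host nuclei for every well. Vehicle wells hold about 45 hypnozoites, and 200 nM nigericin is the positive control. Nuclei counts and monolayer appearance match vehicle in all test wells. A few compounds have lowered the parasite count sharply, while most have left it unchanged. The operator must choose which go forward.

1. Read the nuclei column first. Host-toxic doses can stall clearance and leave damaged parasites countable, so wells losing roughly 20% of nuclei or more would need retesting at lower doses. Every test well here matches vehicle, so that concern does not arise.
2. Calculate inhibition as 100 × (vehicle − test)/(vehicle − positive control), because healthy hosts allow the usual reading of counts.
3. Advance compounds above about 75% to dose-response confirmation, since single wells are noisy.
4. Record the others as negative at this dose and time. Nothing calls for diluting them.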